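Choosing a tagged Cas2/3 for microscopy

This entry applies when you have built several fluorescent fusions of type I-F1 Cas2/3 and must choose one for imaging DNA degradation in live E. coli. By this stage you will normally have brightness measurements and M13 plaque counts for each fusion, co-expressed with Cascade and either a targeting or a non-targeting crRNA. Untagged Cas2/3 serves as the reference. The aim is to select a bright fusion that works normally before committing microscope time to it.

1. Run a strain lacking Cas2/3 before accepting any fusion. Compare plaques with the targeting crRNA alone, plus Cas2/3, plus Cascade, and plus both. Cascade binding can block M13 unaided, so you could otherwise spend months imaging an inactive enzyme. Non-targeting guides miss this because they also abolish binding.

2. Decide whether plaques can inform the choice. If Cascade alone protects fully, disregard them, and do not try lowering fusion expression, on which protection does not depend. If protection disappears without Cas2/3, they are a valid test. Recheck for each system, target and expression level, as this behaviour is known from only one I-F1 system.

3. Challenge the strains by transformation, because efficient plasmid interference does require Cas2/3. Introduce a multicopy PAM-and-protospacer plasmid and a non-target plasmid separately. Spread serial dilutions on agar containing inducer and antibiotics for all plasmids. Complete at least three independent experiments.

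4. Keep the spacer full length and perfectly paired. Mismatching the six PAM-distal end positions of a 32-base target can prevent cleavage while preserving binding, so reserve that design for a binding-only control.

5. Score against Cascade alone, which markedly reduces target transformants by itself. Divide non-target by target colonies per microgram for each strain, and credit a fusion only with interference above the Cascade value. Untagged Cas2/3 must exceed that value by clearly more than the replicate scatter. A nuclease-dead control is also helpful.

6. Verify the leading candidates in vitro, since colony loss is indirect. Incubate 5 nM target plasmid with 30 nM Cascade and up to 1 µM fusion at 37 °C for one hour. Try cobalt, manganese and nickel, as magnesium may permit only ATP hydrolysis. Look for nicking without ATP, degradation with 2 mM ATP plus a regenerating system, and undamaged non-target DNA.

7. Choose the brightest fusion that resembles untagged Cas2/3 in both the transformation and cleavage tests.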